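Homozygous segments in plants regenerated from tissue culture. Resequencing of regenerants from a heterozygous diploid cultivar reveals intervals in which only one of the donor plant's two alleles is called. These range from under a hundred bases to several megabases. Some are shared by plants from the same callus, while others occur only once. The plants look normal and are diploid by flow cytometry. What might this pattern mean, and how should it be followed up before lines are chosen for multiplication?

The long segments probably reflect mitotic recombination or deletion, while many tiny ones will be calling errors, with some true gene conversions. Shared segments suggest an early event in the callus or a mosaic donor, and unique ones probably arose later.

Compare each interval with the donor, masking repeats and requiring about 20x depth across several informative SNPs. Normal depth suggests recombination, whereas half depth indicates a deletion, which flow cytometry would miss. Residual reads from the lost allele suggest chimerism. Confirm important calls by amplicon sequencing and digital PCR on separate shoots.

Choose lines from several calli without confirmed large or gene-disrupting changes, since normal-looking plants may have defects that emerge later. Trial them through cropping, and multiply by axillary buds to limit further variation.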